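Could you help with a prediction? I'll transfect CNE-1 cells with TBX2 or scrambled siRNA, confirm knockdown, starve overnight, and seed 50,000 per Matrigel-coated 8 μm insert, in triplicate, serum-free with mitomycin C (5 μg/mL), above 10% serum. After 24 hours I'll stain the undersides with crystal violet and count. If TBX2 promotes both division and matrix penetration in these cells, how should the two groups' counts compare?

Let's follow a cell through the experiment. It loses TBX2, spends a night without serum, is detached, and lands on Matrigel in mitomycin C. Over the next few hours it attaches, senses serum from below and accumulates DNA crosslinks. It can still crawl and secrete proteases, since neither requires DNA replication.

We might first worry that control cells simply multiply more, inflating the underside count. But we seed equal numbers after knockdown, starvation has already slowed cycling, and mitomycin at this dose should stop most division. A twofold difference from growth alone would need a whole extra doubling in the controls within 24 hours, which is implausible under these conditions.

Next we should ask whether our cell is still healthy when counted. A full day in mitomycin is stressful, and TBX2 loss could change its tolerance of DNA damage. However, both groups get the same exposure, and crosslink-induced death generally builds over one to several days, after much of the invasion has happened. To mimic a halving of invasion, we would need roughly half the knockdown cells to be selectively disabled within the assay. A smaller contribution is more likely, and we can check it with viable counts from parallel wells in the same medium. Meanwhile, siRNA suppression usually lasts several days, so it should cover our window.

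We therefore expect fewer stained cells under the TBX2 siRNA inserts than under the scrambled ones. With division blocked, that gap should mainly reflect reduced movement through the matrix, with little contribution from TBX2's effect on proliferation.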